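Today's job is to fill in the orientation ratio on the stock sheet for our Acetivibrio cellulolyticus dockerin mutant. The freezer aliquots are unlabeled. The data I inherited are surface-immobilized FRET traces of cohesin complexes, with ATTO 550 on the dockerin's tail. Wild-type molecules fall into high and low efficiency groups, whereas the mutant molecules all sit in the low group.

Writing "all low-FRET orientation" could misidentify even the dominant form in those aliquots. The tail dye might selectively weaken the other orientation, so that a feeble mutation finishes it off. Seeing both wild-type groups doesn't exclude that.

I'll check that pulling distinguishes the orientations, then pull on this mutant with and without ATTO 550 under matched conditions. Comparing the odds, f/(1−f), of the missing orientation will show how much the dye contributes. Only the unlabeled fraction goes on the sheet, which will say "unresolved" until I have it.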